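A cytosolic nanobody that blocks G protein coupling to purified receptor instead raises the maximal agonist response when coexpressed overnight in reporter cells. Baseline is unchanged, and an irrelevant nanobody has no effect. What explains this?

Most likely, the nanobody increases the amount of functional receptor. Binding the cytoplasmic face can stabilize a receptor during folding and trafficking or protect it from degradation, and overnight that gain can outweigh competition with G protein. The purified assay has a fixed amount of receptor, so it shows only the competition. In cells, binding is reversible and signaling is amplified, so even a small unoccupied share of a larger pool can give a higher maximum. Baseline need not change if the receptor has little constitutive activity.

The next possibility is reduced desensitization or internalization. In mammalian cells, GRKs and arrestins use much the same surface as G protein, so the nanobody could prolong signaling, which an accumulating reporter records as a larger response. Less likely, it raises the signal downstream of the receptor, which you can exclude by stimulating another receptor that drives the same reporter.

The quickest test is to measure surface receptor with an extracellular tag or a labeled impermeant ligand, with and without nanobody, before and after agonist. More receptor before stimulation supports stabilization, while equal starting levels with slower loss support protection from internalization. Add a Western blot to distinguish more total receptor from better delivery. If levels match throughout, run a signaling time course, where a similar initial rise with slower decay suggests reduced desensitization.

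To reveal the blockade, put the nanobody under an inducible promoter, express it for only a few hours after receptor has accumulated, and use an early readout such as cAMP, calcium or G protein BRET where available. Titrate it too, since enhancement at low levels and inhibition at high levels would fit these opposing effects. A binding-deficient mutant expressed at the same level is the best additional control.

If you need a dependable inhibitor, raise the ratio of nanobody to receptor or tether it to the plasma membrane, and always compare responses at matched surface receptor levels.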